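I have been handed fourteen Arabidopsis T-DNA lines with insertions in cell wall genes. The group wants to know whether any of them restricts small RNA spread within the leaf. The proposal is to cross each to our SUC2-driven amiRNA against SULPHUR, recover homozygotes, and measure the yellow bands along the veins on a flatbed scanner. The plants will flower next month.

What would a surviving band tell me? RNA made in companion cells enters sieve elements, mostly through primary plasmodesmata, and unloads in young leaves. A wall mutant could be short of secondary plasmodesmata and still have yellow veins, so I might wrongly clear it.

I need crosses to an ATML1-driven reporter. The epidermis has little chlorophyll and joins the mesophyll through secondary plasmodesmata, so the blade only bleaches if the RNA crosses those channels. I'll pick a single-locus line that is clearly pale but fertile.

The scanner will still do. I'll divide chlorotic area by total rosette area and compare plants with matching reporter dose. I expect partial regreening at most, because wall enzymes are often redundant and severe defects are lethal. Ideally, SULPHUR mRNA will rise in whole leaves while staying at parental levels in isolated epidermis.

If a line has less amiRNA, I mustn't write it off as a processing mutant. I'll divide mesophyll amiRNA by epidermal amiRNA first. A ratio below the parent's would keep it on my movement list.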